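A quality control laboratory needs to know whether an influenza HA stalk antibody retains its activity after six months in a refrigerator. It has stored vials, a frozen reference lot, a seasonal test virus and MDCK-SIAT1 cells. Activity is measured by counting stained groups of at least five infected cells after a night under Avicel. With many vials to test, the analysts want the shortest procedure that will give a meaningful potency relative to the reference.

Start with N infectious units that would each form a countable group without treatment. At antibody concentration c, let a(c) be the fraction that still enter cells, and b(c) the fraction of those that still reach five cells. The expected count is N × a(c) × b(c), so the EC50 is where the product a × b equals one half.

The obvious economy is to premix antibody with virus and use plain Avicel afterward. That leaves b near one, so the test mostly reports on a. For a stalk antibody, however, b can fall at concentrations around ten times lower than a does. Continuous exposure then reaches its midpoint while a is still near one, which makes premixing the step to cut.

Accordingly, adsorb virus for an hour, add 0.5% Avicel containing each full antibody concentration, and stain after 16 to 20 hours. Fit percent inhibition against log concentration, and calculate relative potency as reference EC50 / stored EC50.

Support for this shortcut is limited. First run continuous, overlay-only and washout formats in triplicate, and adopt it if the overlay-only EC50 matches the continuous one within replicate variation.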